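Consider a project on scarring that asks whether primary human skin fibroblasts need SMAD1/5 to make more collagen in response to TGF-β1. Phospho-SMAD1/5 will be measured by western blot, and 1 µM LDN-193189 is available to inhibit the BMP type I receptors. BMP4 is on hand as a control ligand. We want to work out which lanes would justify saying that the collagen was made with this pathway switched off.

A band from inhibited cells contains baseline phosphorylation plus whatever ligand-induced phosphorylation escapes. In MDA-MB-231 and NMuMG mammary lines, escape from 1 µM LDN-193189 occurs with TGF-β although BMP4 is blocked. Hence the informative lanes are inhibitor alone and inhibitor plus TGF-β, taken at the peak, usually near one hour. Any increase is escape.

Including SB-431542 removes it in those lines, at 0.25 and 0.125 µM respectively with 2 ng/ml TGF-β1. Transfer to fibroblasts is uncertain, so if you see an increase, begin with those combinations and check that phospho-SMAD2 holds up before assaying collagen.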